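When does "no effect" mean "too soon"? The drug MG132 halts some human cells if added as their chromosomes separate. Fly cells treated at that moment finish dividing, probably because uptake is slow, although earlier dosing can arrest them.

Similarly, fly brains bathed in potassium chloride show little activity-gene induction at the hour that suits light stimulation, but much more by ninety minutes. Nobody knows why. In both, borrowed timing conceals a real capacity.

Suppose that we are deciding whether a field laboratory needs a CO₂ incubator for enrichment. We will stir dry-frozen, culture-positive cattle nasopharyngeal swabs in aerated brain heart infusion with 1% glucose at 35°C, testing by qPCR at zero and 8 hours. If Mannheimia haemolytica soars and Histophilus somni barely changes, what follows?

One candidate is being judged at another's pace, which leaves delay and failure indistinguishable.

| Sets the pace | Responds later | False verdict |
|---|---|---|
| Human cells | Fly cells | The drug fails |
| Light | Potassium chloride | The stimulus fails |
| M. haemolytica | H. somni | Enrichment in air fails |

The result would not justify the purchase. Despite its pure-culture requirements, H. somni can increase from swabs without added CO₂ or supplements. On the sparse evidence available, it peaks around 14 hours, after both M. haemolytica (8) and total 16S (10) flatten. Add known-negative swabs, continue sampling 1 mL every two hours until at least 16, and plot each species by culture status. Judge the method, and set its harvest, from the H. somni curve in the positives.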